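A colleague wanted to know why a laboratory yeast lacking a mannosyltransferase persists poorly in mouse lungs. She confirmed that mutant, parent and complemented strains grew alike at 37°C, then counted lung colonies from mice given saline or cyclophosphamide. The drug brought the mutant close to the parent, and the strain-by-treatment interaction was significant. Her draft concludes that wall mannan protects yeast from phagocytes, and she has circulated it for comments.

The only growth check was at 37°C, which is below the temperature a healthy mouse reaches each night. Core temperature climbs to about 37.8°C during activity, and a mannosylation mutant can look normal at 37°C yet barely grow at 38°C. Cyclophosphamide can also cool mice by about 1°C. The drug may therefore have moved her mutant back into a range it tolerates. That would benefit the mutant specifically and produce the very interaction she reports.

The most useful addition is a temperature series. She should grow all three strains at their normal culture temperature and at 36, 37, 38 and 39°C, both in liquid and as spotted dilutions, since the formats can differ in severity. A calibrated probe in filled inner and outer wells should read within 0.2°C of the target. From three or more independent runs, she should calculate mutant growth rate over parent growth rate, which allows for the parent slowing too. Any fall should be located to half a degree and should be absent in the complemented strain.

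Next, she needs core temperatures from saline and drug groups in both light and dark phases, before and throughout the experiment. A poorer growth ratio at the saline animals' temperatures would signal confounding.

In that case, she should repeat the comparison with an extra drug group warmed to control core temperatures. For each group, the deficit is mean log10 parent burden minus mean log10 mutant burden. A deficit that returns with warming favors heat sensitivity, while continued rescue favors immunity or another action of the drug. She could instead deplete phagocytes directly, confirming both effective depletion and unchanged temperature.

The cooling explanation has only thin, indirect support, and both mechanisms could contribute. Until she has checked, her draft should say only that cyclophosphamide reduces the persistence defect.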